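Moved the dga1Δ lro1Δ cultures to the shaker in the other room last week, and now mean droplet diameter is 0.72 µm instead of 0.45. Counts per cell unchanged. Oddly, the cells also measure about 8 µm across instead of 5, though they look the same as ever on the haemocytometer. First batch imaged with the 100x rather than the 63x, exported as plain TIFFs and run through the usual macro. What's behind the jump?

It's almost certainly the pixel calibration. Droplets and cells both grew 1.6-fold, matching 100/63, so the macro is probably applying the 63x pixel size to your 100x images.

1. Get the true pixel size from the original files or a stage micrometer.
2. Enter it under Image > Properties, and check for a hard-coded or global scale that would override it.
3. Rerun the batch, adjusting any pixel-based size filters. Multiplying your diameters by 0.63 already gives about 0.45 µm and 5 µm, so the shaker looks innocent.

Separately, check that strain's identity if you expected plentiful droplets, as dga1Δ lro1Δ should have relatively few, made mainly of sterol esters. In future, opening native files through Bio-Formats will preserve the calibration.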